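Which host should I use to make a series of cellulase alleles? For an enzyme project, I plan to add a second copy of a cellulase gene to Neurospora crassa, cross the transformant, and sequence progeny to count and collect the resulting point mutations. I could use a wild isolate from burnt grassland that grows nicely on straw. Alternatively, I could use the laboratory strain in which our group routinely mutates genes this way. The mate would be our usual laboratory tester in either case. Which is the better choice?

Use the laboratory strain. You are relying on repeat-induced point mutation (RIP), and that background has already shown that it mutates duplications.

It is tempting to think that a proficient tester will do the job for either host. However, the genome of the wild isolate FGSC2225 (Mauriceville) gets very little RIP even with a proficient mate. It picks up about 5 point mutations per cycle, whereas proficient genomes average about 135. That concerns one isolate's native repeats, so for your isolate and an engineered copy it is a risk to check. Finding RIP elsewhere in the progeny would not settle the matter, as it could all be on the tester's chromosomes.

If growth on straw makes the wild background necessary, test it this way.

1. Put the same duplication into the wild isolate and into a proven strain of the same mating type.
2. Cross both to one proficient partner, keeping the conditions and the male and female roles alike.
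3. From each cross, pick 10 to 20 progeny that inherit the duplication. Choose them without regard to enzyme activity, so that the sample is fair.
4. Sequence the duplication and count new C-to-T or G-to-A changes, which tend to occur in clusters.
5. Compare the sets. Similar RIP means that your isolate is usable. Much less than in the control indicates a deficiency. If neither set shows RIP, the test is uninformative, and you should revisit the construct before repeating it.

Should the isolate prove deficient, first try crossing the duplication into a proficient background. Confirm RIP in the resulting strain by the same test, because an intact copy of rid, a gene needed for full RIP, may not be sufficient.

Since what you need is a collection of alleles, you can spare yourself that work. Transform the proven laboratory strain and cross it to your tester.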